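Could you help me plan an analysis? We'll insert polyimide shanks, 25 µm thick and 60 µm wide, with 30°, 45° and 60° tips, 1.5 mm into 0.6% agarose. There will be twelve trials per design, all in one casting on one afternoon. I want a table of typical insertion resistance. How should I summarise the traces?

Batch variation needn't trouble you with a single casting. What catches my eye is that your series may cross a boundary between two ways of breaking a material. Near such a boundary, repeats can split into two populations, and their average describes neither.

Your 60° tip is the borderline one. Pooling its trials could suggest moderately higher resistance when it really alternates between easy and hard entry.

Straight cracks can hold force almost constant, whereas conical cracks pack gel ahead and can multiply the slope by tens. Friction also produces climbing traces, and labs don't all find the same pattern, so verify yours.

For each trial, divide the slope after puncture by the slope before it. Ratios below about 0.3 suggest straight cracks, but higher ones don't prove cones. Assign the mode from video, using DiI at 2 mg/mL in ethanol, and watch for switches partway down. Then tabulate each mode's frequency and slope separately, with withdrawal force alongside as your check on friction.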